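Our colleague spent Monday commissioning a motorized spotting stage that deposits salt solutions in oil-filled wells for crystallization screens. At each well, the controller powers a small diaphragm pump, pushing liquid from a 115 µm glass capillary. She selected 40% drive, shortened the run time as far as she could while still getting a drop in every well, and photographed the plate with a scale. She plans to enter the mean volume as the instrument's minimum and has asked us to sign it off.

The pump starts from rest at every well. Part of each pulse is therefore spent spinning up the motor and pressurizing the line, and nothing emerges until pressure passes 2γ/R, where γ is the interfacial tension and R the meniscus radius. At 40% drive, that crossing is probably slow and irregular. Filling every well then takes a long pulse, with a correspondingly large drop. Her value describes that drive setting, but the instrument may manage about half as much at full drive.

Before signing, we ask for another plate, prepared as follows.

First, set the drive to 100% and the run time to 10 ms. This is the change that matters most. Leave the capillary unrestricted, even if a steady-flow calculation predicts oversized drops, because such calculations ignore the pressure rise.

Second, spot at least five wells, photograph them, and convert each diameter using V = πd³/6. Record empty wells too.

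Third, shorten the run by 1–2 ms for each successive row, keeping the drive fixed. Stop when wells are missed or variation increases abruptly, and take the preceding row as the candidate minimum.

Fourth, add rows at longer times to find where stability ends. Regress volume on time within the stable range, leaving the intercept free.

Fifth, watch for jetting and reduce the drive if it occurs. Her gentler setting may also remain useful for larger spots, where volume tends to follow time more linearly.

Finally, run a fresh row at the candidate setting and report its mean and standard deviation. A few tens of nanoliters, varying by roughly 15%, would be plausible for watery solutions.

Those expectations are thinly supported and may not hold on this stage, so the new plate should decide. Each capillary, solution and drive needs its own calibration, especially with viscous precipitants. If the stage is ever converted to a valve and pressurized reservoir, she should sweep both settings anew, since the same pulse could deliver far more.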